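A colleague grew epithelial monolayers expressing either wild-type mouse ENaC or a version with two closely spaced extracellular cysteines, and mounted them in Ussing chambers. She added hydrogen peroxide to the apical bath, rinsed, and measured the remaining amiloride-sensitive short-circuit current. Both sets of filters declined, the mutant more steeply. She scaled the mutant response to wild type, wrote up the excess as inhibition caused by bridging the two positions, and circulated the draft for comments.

The excess may include inhibition that needs no bridge. Peroxide can suppress current strongly through just one engineered cysteine, and wild-type filters cannot reveal this.

She should add both single mutants and check all four constructs for spontaneous bonds with 10 mM DTT. On new filters, she should apply 0.045% peroxide for three minutes, rinse for one, and give DTT for two. Extra, unrecovered loss in a single mutant points to side oxidation.

The most useful addition is apical 1 µM copper sulfate for about 40 seconds on fresh filters, which can bridge the pair and leave the controls intact. That exposure is based on one pair in oocytes, so she should try wild type first. A real link should alter only the double mutant, withstand rinsing and reverse during a minute of 10 mM DTT.

With R as the fraction of current retained, inhibition is approximately 1 − R_double × R_wildtype / (R_single1 × R_single2). She should quote it as a change in monolayer current, using the reagent that perturbs the controls least, and verify any large correction with the other.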